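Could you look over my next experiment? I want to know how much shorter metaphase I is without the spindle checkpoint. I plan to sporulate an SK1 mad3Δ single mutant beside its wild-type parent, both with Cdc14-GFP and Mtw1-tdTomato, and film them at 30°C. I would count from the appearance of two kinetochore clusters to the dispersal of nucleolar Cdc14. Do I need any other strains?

Those two will do. The deletions that upset this scoring are mad1Δ and mad2Δ, in which Cdc14 often disperses before two clusters appear and the clusters are slow to form after prophase exit. That reflects a role of Mad1 and Mad2 that Mad3 does not share. Your mutant lacks only Mad3, so it keeps the normal sequence and has no such lag, despite its disabled checkpoint. Film both strains under matching conditions, take Cdc14 release as anaphase I onset, and compare the intervals from splitting to release just as you proposed.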